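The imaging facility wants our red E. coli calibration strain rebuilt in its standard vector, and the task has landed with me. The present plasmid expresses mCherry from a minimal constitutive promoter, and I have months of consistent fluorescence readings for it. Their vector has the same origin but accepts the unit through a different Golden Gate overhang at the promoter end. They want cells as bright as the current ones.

First, I'll ask to preserve the original upstream junction. RNA polymerase touches that DNA, so swapping just the four-base scar can alter a short promoter's output more than tenfold. Copying the promoter and gene alone won't guarantee matching brightness, and neither will a spacer designed to be inert. If their overhang is compulsory, I'll measure there. Should brightness differ, I'll put 36 random bases between scar and promoter in that context and screen roughly two 96-well plates against our current strain. I'll retest and sequence the closest matches before handing one over.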